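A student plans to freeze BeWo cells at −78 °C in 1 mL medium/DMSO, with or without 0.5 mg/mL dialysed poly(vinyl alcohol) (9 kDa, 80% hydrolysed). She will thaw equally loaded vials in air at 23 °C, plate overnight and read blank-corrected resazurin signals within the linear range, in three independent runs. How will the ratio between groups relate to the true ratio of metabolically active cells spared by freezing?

Within its linear range, a blank-corrected resazurin signal is proportional to the number of metabolically active cells, provided that activity per cell is similar between groups. The vials start with equal numbers and share the same medium, DMSO, cooling and thawing, so losses from ordinary handling largely cancel in the ratio. Overnight culture also lets many fatally injured cells die before the reading, while allowing little time for differences in growth to build up, since BeWo cells take roughly a day or more to double.

Could PVA itself lower the signal and hide some protection? It would have to kill cells or depress their metabolism at this dose and exposure. However, 0.5 mg/mL is only 0.05% by weight, or roughly 55 µM, which is osmotically negligible beside the medium and DMSO. PVA is an uncharged, water-soluble polymer that is routinely included in cell and embryo media at around 1 mg/mL. Dialysis removes small impurities such as methanol and acetate, and the cells meet the full concentration in liquid only briefly before freezing and after thawing. Toxicity is therefore very unlikely to shift the comparison appreciably.

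Slow thawing in air gives ice crystals time to recrystallise, a process that PVA inhibits, so the PVA vials may well give the higher signal. The three independent runs will show how large and reproducible any benefit is.

The signal ratio should therefore match the true ratio of surviving, metabolically active cells, within experimental scatter. If the PVA group reads 1.5 times the control, for example, about 1.5 times as many active cells came through freezing and thawing.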